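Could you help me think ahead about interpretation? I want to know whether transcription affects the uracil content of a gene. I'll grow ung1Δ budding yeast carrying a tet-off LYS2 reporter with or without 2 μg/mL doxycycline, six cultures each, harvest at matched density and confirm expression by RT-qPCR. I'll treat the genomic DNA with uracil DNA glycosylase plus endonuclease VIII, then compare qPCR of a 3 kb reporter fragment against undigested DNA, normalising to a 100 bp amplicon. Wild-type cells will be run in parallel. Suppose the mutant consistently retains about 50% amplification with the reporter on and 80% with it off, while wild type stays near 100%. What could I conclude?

Start with the uracil in the cell, where it arises from dUTP incorporation or cytosine deamination. Without Ung1 it mostly persists until replication dilutes it, so a drug that changed growth or nucleotide pools could shift its level everywhere. Doxycycline would have to cut it roughly threefold to explain your result, however, and 2 µg/mL has little effect on yeast physiology. That is an unlikely explanation, and an unregulated locus in the same DNA would check it cheaply.

Extraction leaves uracil in the DNA, and any handling breaks are shared by the digested and undigested aliquots. The glycosylase then converts uracil to abasic sites, which endonuclease VIII cuts. That enzyme also cuts existing abasic sites and oxidised pyrimidines, but wild type staying near 100% in both conditions shows that these contribute little. Incomplete digestion would leave some uracil uncounted and understate the levels.

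At the PCR, cut strands drop out, while undigested uracil-containing strands are copied normally provided you use a uracil-tolerant polymerase such as Taq. The short amplicon loses only about 2% at these densities, so normalisation barely suffers. What does get lost is the number of uracils per strand, because one cut scores the same as several. Assuming random placement, −ln(0.5) and −ln(0.8) give about 0.23 and 0.07 per kb of strand. Clustering, or concentration on one strand, would make these underestimates, particularly the higher one.

You could conclude that, with RT-qPCR confirming repression, active transcription is associated with roughly three times as much uracil in this reporter in ung1Δ cells, and the switch makes transcription the likely cause. The wild-type result fits efficient removal by Ung1. The assay would not tell you which strand carries the uracil, whether it came from incorporation or deamination, or whether other genes behave alike.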